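Ten minutes in a slow centrifuge can pull membranes out of a detergent-free worm homogenate. If more of a protein sediments in a mutant, the cleared liquid suggests that the mutant has less, even when its total is undiminished. Unequal losses during preparation can masquerade as differences in abundance.

Exercise.

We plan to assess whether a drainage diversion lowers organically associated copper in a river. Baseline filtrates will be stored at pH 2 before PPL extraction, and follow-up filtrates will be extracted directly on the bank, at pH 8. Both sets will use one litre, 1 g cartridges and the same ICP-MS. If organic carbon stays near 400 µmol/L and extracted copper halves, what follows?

Solution. The two campaigns stand for the two worm strains, and the cartridge waste for the pellet. More is lost in the follow-up, because ligands are mostly charged at pH 8 and carry copper through. We could credit the diversion with a fall caused by preparation.

In fresh river water, pH 2 halves the extract's copper per unit carbon but retains about four times the carbon, so copper yield doubles. This advantage, absent by a salinity of about 17, could explain the whole result. Treat both campaigns alike: filter, adjust to a measured pH of 2 with trace-metal-grade HCl, and extract after the same holding time before comparing blank-corrected yields.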